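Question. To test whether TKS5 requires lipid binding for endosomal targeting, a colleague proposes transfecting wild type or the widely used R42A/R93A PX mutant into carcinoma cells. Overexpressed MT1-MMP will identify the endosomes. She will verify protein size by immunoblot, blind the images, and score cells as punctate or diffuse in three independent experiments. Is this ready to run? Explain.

Model answer. The design trusts a borrowed mutant to be selective without testing any function it should retain. Because cellular activities rest on overlapping parts, collateral losses are common and make the targeted activity seem more necessary. A Zymomonas mutant lacking ATP synthase's catalytic portion illustrates the pattern: its other routes to ATP are inexplicably weak too, so its deficit can't all be charged to the synthase.

In this plan, the collateral loss is association with MT1-MMP. Diffuse cells would suggest an absolute lipid requirement where the contribution is modest, and blinding and replication wouldn't expose the error.

It is therefore not ready. R42A accounts for the lost lipid binding, yet largely preserves association and targeting. R93A abolishes those two while largely preserving lipid binding. She should add both single mutants, check each by lipid strip and MT1-MMP co-immunoprecipitation, and replace the two-category score with endosomal intensity at matched expression, judging the lipid contribution from R42A.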